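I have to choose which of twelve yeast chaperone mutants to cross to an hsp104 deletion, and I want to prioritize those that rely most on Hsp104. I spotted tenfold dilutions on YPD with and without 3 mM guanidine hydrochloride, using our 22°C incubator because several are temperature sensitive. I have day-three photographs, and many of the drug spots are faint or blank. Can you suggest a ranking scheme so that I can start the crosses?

Hold off on ranking those photographs. At 22°C, 3 mM guanidine can suppress wild type itself, especially in dilute spots, although it barely matters at 30°C. A blank spot therefore cannot establish reliance on Hsp104.

1. Spot dilutions of the parent and mutants on 0, 0.5, 1, 2 and 3 mM at the warmest temperature they all tolerate. Put the parent on duplicate plates at 30°C to check the medium.

2. Photograph at matched times and keep incubating to catch late colonies. Use the highest dose at which the parent reliably forms isolated colonies.

3. Verify inhibition there by passaging a prion reporter and scoring curing without drug against untreated cells. The cold effect rests on limited plate observations, so no replacement dose is established.

4. Using dilution-corrected colony counts, calculate (mutant with drug / mutant without) / (parent with drug / parent without). Prioritize values reproducibly well below one.

If no dose permits growth and curing, go straight to genetics. In either case, call a mutant Hsp104-dependent only when deleting HSP104 reproduces its defect without guanidine.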